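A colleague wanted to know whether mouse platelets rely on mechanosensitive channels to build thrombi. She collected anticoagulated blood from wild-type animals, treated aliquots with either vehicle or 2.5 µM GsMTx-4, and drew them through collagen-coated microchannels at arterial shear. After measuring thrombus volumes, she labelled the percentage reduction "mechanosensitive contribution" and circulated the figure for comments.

The label claims more than these two conditions can show. In human platelets, this concentration of GsMTx-4 removes around 40% of the calcium response through P2X1, an ATP-gated channel that promotes thrombus growth in whole blood. Some of her reduction could come from that action.

The size of the effect may differ in mice, so she should check it. In Fura-2-loaded washed mouse platelets, with external calcium and 0.32 U/mL apyrase, she should verify that 1 µM NF449 eliminates the response to 10 µM α,β-methylene ATP, and test GsMTx-4 alongside it.

The essential change is to repeat the perfusions with P2X1 blocked on both sides of the comparison. She needs solvent-matched aliquots containing vehicle (C), GsMTx-4, NF449 (N), and both inhibitors (NG). Then 100 × (1 − NG/N) gives the percentage inhibited under P2X1 blockade, while 100 × (N − NG)/C expresses that loss against untreated volume.

The new label should read "P2X1-independent, GsMTx-4-sensitive component" and give the denominator. Naming Piezo1 would take genetic evidence.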